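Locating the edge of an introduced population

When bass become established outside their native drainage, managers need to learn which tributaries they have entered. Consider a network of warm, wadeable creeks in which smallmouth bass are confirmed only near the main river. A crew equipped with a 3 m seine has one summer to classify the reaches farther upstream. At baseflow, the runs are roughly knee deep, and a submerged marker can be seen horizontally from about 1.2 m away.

Choose snorkeling as the main search method wherever measured visibility exceeds 1 m. Bass swim in the open and are recognizable underwater, and an observer can often detect them two to three times as often as a small seine does. Slight murkiness makes netting tempting, but it lowers the net's detection as well. Increasing depth, to around 0.4 m, improves only the visual search. Seining alone is thus liable to place the population's edge too far downstream.

Search reaches of 100 to 200 m in good daylight, with one or two observers advancing upstream in lanes at about 2 m per minute. Return at least once, record clarity, depth, velocity and temperature, and estimate per-visit detection, p, with an occupancy model. An occupied reach escapes k independent searches with probability (1 − p)^k. If p were 0.6, three searches would miss about 6%.

Support for this choice is limited to a few species and does not extend to comparisons with electrofishing or larger nets. Verify it locally by seining some reaches after snorkeling them.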